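An unchanged output can conceal a changed mechanism, as two things in my reading show. Cells lacking the sorting factor AP-1 still empty cargo from the Golgi promptly, because tubules carry it away along microtubules. The delay emerges when a drug removes those tracks as well.

Bacteria stripped of a restriction–modification locus may still reject incoming DNA, because the deletion also switches on a previously silent nuclease. The original barrier then seems to have done little. In both cases, a replacement hides the loss.

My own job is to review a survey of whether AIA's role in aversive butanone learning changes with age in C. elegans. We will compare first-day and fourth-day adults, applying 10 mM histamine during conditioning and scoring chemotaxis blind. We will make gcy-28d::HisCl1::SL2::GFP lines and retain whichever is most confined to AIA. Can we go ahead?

Again we would remove one contributor and measure only the total, leaving room for a stand-in. AIA is my sorting factor or restriction locus, and other neurons are probably the replacement. I can't say whether they are always active or are recruited like the nuclease. Either way, restricted silencing can spare learning, and we might declare AIA uninvolved at both ages.

I'll change the selection rule first. We should retain a line expressing reliably in AIA plus other neurons, since such a line can nearly abolish learning. We'll then knock down its HisCl1 with sense and antisense plasmids, injected at equal concentrations and driven by the long ins-1 promoter. At each age, we'll check expression and ask whether sparing AIA restores learning on histamine.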